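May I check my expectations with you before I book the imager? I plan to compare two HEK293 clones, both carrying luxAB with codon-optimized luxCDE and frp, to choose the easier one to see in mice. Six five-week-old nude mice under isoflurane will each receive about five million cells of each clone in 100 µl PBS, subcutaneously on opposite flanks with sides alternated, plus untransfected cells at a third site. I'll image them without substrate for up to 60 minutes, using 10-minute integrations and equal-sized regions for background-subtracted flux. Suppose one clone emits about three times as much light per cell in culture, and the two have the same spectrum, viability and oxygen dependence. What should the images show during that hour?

Let's follow the light from cell to camera. We inject equal numbers with the same spectrum at similar depths, so skin should remove about the same fraction from each clone. An hour is too short for growth to matter. Oxygen may fall in a dense bolus, and the flanks may cool under anaesthesia, but with matched oxygen dependence and both clones in each mouse, we expect them to drift together.

Could luciferase use aldehydes from the mouse and glow independently of luxCDE? Our untransfected site wouldn't reveal that, since it has no luciferase. But to erase a threefold gap, the host would have to supply substrate at a rate rivalling the cells' own pathway. Free long-chain aldehydes are scarce and quickly metabolized, so that is unlikely.

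So we should see two localized spots, probably from the first 10-minute exposure, with the brighter clone giving roughly three times the background-subtracted flux and the untransfected site near background. Bacterial lux is dim in these cells, so the weaker spot will be noisier. Absolute signals may drift over the hour, but there is no injected-substrate peak to catch and the ranking should hold. We can book the imager and expect to choose the clone that was brighter in culture.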